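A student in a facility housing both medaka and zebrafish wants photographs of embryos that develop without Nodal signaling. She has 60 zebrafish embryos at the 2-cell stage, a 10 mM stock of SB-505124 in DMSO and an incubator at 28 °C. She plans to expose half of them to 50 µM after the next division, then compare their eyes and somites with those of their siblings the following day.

**1. When would such an early start ruin this kind of experiment?**

It would do so in medaka, which have been reported to disintegrate if they receive SB-505124 before the blastula stage. Medaka are therefore raised without the drug until stages 10–11 and then given just 7.5 µM, which causes somite loss, severe nervous system defects and frequent cyclopia.

**2. Does this student need to postpone treatment?**

No, because her embryos are zebrafish. They tolerate treatment at the 4-cell stage and go on to resemble Nodal mutants. Her timing and her 50 µM dose are both standard, so she should proceed as planned.

**3. How should she set up and read the experiment?**

Each milliliter requires 1,000 µL × 50 µM ÷ 10,000 µM, or 5 µL, of stock. She should apply this at the 4-cell stage and give the siblings a matching 0.5% DMSO. The next day, she can read cyclopia and missing somites as the expected effects of Nodal inhibition, provided the controls look normal.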